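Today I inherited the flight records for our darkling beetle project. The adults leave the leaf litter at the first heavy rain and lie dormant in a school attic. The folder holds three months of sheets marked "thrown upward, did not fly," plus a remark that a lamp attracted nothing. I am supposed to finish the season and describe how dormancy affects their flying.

What do those zeros tell me? A beetle that cannot fly and one with no urge to fly hit the floor alike. The lamp settles nothing, since dormant beetles may disregard both light and food. I could end up calling a perfectly capable population flightless.

I need something that still matters to them. They went indoors to stay dry, so I should offer a wet surface. They would just walk off a damp bench, which means it has to be an island.

I'll center an earthen tile in a plastic tray and pour water to half its height, keeping the exposed face wet. About 20 randomly picked beetles will go on it. My columns will be "flew," "remained" and "entered water," with the total alongside. A pilot will set my waiting time, which then stays unchanged each month until after arousal.

The technique has little validation, so I'll toss a separate dormant batch for comparison. Flight in either demonstrates takeoff ability, though not endurance. I won't write "degenerated muscles" unless I have dissected some.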